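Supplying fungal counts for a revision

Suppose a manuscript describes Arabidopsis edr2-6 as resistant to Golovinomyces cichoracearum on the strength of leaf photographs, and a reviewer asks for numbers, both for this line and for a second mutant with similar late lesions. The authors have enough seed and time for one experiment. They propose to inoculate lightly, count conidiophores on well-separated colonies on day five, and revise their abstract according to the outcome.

A quick day-five count could lead these authors to withdraw a correct claim. On lightly inoculated edr2-6, the fungus appears to grow as it does on wild type for those five days, and lesions are not visible until about day seven. The resistance is plain a week after heavy inoculation, when the mutant can be expected to have about one conidiophore for every five on an equal area of wild-type leaf.

The revision therefore needs a high dose combined with a late harvest. Place three-week-old mutant and wild-type plants together, with agar-coated coverslips among them, and apply about 100 conidia/mm². Read the coverslips to confirm that density. On the seventh day, remove ten or more leaves per genotype and stain them with trypan blue.

Individual colonies can no longer be told apart on such leaves, so tally mature conidiophores within fields of known size. Choose five fields of 0.16 mm² at random on each leaf and convert the tally to conidiophores per mm². A field on a lesion is counted as it stands, and a field with no stalks is entered as zero. Moving on to a better-colonized spot would overstate sporulation.

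Similar lesions do not guarantee that the second mutant will behave like edr2-6, so for that line the dose and day are a first attempt. Reserve some of the same plants and spores for the originally proposed assay, at about 1 conidium/mm² with per-colony scoring on day five. Work out the mutant-to-wild-type conidiophore ratio under each procedure. If it is clearly lower under the heavy, late one, that procedure reveals resistance that the other passes over.

The authors should give the dose, scoring day and counting unit in the figure legend, and leave the abstract unchanged until the day-seven counts are in hand.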